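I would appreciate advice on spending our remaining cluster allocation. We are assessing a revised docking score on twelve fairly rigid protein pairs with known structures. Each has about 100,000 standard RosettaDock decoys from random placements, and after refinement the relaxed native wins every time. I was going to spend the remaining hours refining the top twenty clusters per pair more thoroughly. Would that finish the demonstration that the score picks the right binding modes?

Random-start decoys stay close to where they began, so even 100,000 can miss a wrong funnel deeper than the native one. Extra refinement of your twenty clusters only explores basins you already have.

Spend those hours on low-resolution, rigid-body replica exchange, which lets partners repeatedly separate and rebind. For each pair, run four independent simulations with three temperatures. Refine all poses from the cooler two levels with interchain scores of +10 or less, and compare them with identically refined natives. A clearly deeper wrong basin means failure. Passing requires convergence and a clearly lowest native basin, and remains provisional.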